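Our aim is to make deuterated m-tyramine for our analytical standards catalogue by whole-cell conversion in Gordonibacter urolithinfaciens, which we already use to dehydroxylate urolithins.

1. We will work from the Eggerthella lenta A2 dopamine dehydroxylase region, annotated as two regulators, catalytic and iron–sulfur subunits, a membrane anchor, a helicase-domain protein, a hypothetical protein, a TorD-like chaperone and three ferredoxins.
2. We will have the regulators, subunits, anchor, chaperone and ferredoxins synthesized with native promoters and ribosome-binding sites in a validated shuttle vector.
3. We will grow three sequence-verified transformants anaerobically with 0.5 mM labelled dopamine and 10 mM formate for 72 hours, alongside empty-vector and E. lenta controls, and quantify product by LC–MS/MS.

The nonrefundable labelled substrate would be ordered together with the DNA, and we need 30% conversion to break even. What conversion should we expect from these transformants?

Breaking even means making 150 µM product in 72 hours, or about 2 µM per hour. Even a thin culture with 50 mg of protein per litre would need less than 1 nmol per minute per milligram, which is modest for a working catabolic enzyme. Formate is in twentyfold excess for a two-electron reduction, so the donor should not run short. Deuterium on the side chain should barely affect the rate, although ring labels could exchange. I therefore think the result depends mainly on whether the cells make active enzyme at all.

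The host looks reasonable. It already dehydroxylates urolithins, so it can supply molybdenum cofactor and electrons to related enzymes. It is also a close relative of Eggerthella, and both regulators are included, which makes the native promoters a fair choice.

What troubles me is that step 1 lists eleven genes and step 2 keeps nine. The helicase-domain protein and the hypothetical protein have been dropped, apparently because their annotations suggest no role. Yet this enzyme must be folded, loaded with cofactors, assembled and exported, and uncharacterized genes within its cluster are plausible participants. A helicase-like domain may simply indicate an ATP-driven assembly factor. Keeping the TorD-like chaperone does not show that it is sufficient, and the host's own maturation proteins may not recognize a foreign subunit. Removing internal genes could also disrupt expression of their neighbours.

The omission probably saves only a few kilobases of synthesis while putting the whole substrate purchase at risk. Three verified transformants would all share the defect, and the controls would reveal it only after the money was spent.

For the construct as drawn, I would budget for little or no conversion, well below 30%. I cannot establish from annotations that either gene is required, so I hold that forecast with only moderate confidence, but I am sure the outline does not justify assuming break-even. I would synthesize the complete eleven-gene region in its native arrangement, and order the labelled substrate only after those transformants exceed 30% with ordinary dopamine under the same conditions.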